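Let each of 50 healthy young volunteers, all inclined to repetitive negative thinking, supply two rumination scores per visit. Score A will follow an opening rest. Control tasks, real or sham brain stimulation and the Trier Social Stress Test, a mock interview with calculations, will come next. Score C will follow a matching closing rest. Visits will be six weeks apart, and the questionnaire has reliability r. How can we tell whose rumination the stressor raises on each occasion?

Each score is a true value plus error. With baseline standard deviation SD, the error variance is SD² × (1 − r). Independent error variances add, so a difference has standard error E = SD × √(2 × (1 − r)).

The reliable change index, (C − A)/E, therefore exceeds 1.96 about 2.5% of the time through error alone, and falls below −1.96 equally often. For healthy young high ruminators in this design, the upper tail holds roughly 40% at first exposure and almost nobody at the second.

Now insert a rating B immediately before the stressor:

C − A = (B − A) + (C − B).

A negative first term can cancel or outweigh a positive second term, so C − A alone proves neither failure nor reversal. Whether such cancellation explains the second-visit loss remains open.

Hence collect B, noting that it follows no rest. Count increases, decreases and unchanged cases from both A and B at each visit, keeping denominators constant across visits. If only the second visit lacks a mean rise and shows near-chance increases from both, adopt single-exposure parallel groups and recalculate power.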